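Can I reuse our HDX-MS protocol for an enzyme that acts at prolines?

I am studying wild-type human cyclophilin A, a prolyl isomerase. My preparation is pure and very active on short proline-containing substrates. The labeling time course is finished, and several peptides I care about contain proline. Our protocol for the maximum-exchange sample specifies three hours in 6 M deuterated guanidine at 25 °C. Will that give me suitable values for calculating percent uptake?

First ask whether your enzyme cuts peptide bonds. Yours only speeds their conversion between cis and trans, so you can use the protocol as written.

The question matters because a working protease may digest itself during those three hours, despite the guanidine and even if it ordinarily takes only short substrates. Peptides containing its target residues then go missing. With prolyl oligopeptidase, for example, I would block the active site before denaturation and also keep an unblocked tube, since a covalent inhibitor can move the catalytic peptide away from its expected mass. Cyclophilin also recognizes proline, but isomerization leaves the chain whole, and adding cyclosporin would gain you nothing.

Make your usual control with reductant and the same proportion of D2O as the time course, then quench and run it identically. For each peptide, subtract the undeuterated centroid from both the labeled centroid and the control centroid. Divide the first difference by the second and multiply by 100. Your proline-containing peptides need no special handling.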